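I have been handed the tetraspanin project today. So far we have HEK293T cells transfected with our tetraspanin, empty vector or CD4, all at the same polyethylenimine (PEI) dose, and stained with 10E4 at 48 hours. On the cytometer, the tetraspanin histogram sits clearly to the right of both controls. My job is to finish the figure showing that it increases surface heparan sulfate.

What is my baseline, though? PEI drives heparan sulfate proteoglycans into cells, so both controls may be depleted. A protein that merely slowed that loss would beat them at identical doses. Precedent is slim, so I should test this.

I will run all three plasmids with Lipofectamine and PEI beside untreated cells, checking that expression is similar and that lipid plus empty vector leaves staining unchanged. If the tetraspanin exceeds the controls and untreated cells with both reagents, I can claim an increase. If it only lifts PEI wells toward untreated levels, I will report apparent PEI-dependent protection.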